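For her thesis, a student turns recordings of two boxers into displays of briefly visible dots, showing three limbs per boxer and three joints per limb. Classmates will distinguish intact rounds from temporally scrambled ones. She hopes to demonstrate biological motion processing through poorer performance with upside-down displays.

How does a threshold arise here? Dots replay their paths with time offsets, whose range is adjusted until accuracy reaches 75 percent.

How should she allocate offsets? She should draw three within ±kS/2, where S is duration and k is strength, and shuffle that same set among each limb's joints. Inversion should roughly double the threshold.

Why not offset whole limbs? Unbroken limbs probably keep both alternatives looking human, so thresholds come out about equal either way up. Evidence is slim, so she should compare both schemes in a pilot.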